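You might see a mutant of yeast complex I consuming NADH and declare it active. But a second enzyme, NDH2, can accompany it through purification in variable amounts and do essentially all the consuming. A blank with no enzyme gives you no warning.

You might equally see more acid in a stool culture fed digested food than in one given water, and declare that bacteria made it. Yet the digest can bring that acid with it. Both times, the sample has a background that its control doesn't reproduce.

Now take a decision in drug metabolism.

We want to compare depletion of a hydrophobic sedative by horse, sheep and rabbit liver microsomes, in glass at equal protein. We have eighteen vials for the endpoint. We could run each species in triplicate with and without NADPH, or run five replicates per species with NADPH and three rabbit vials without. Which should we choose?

Five replicates are attractive, but the rabbit vials would be our water control, standing in for material they don't contain. If horse microsomes lose more drug without metabolism, we'll call horses fast metabolisers. If they lose less, we'll underrate them.

For this sedative, that's a suspicion. For tamoxifen, preparations can differ by tens of percentage points even in glass at matched protein. Unlike the complex I case, there's no identified culprit to design around. The borrowed control could generate a species' whole turnover, so it won't support even a provisional ranking.

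Choose the first design. Measure starting drug, extract everything identically, and take each species' difference with and without NADPH as a percentage of that start. Wherever the difference lies within scatter, report depletion as unresolved and turn to measuring metabolites.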